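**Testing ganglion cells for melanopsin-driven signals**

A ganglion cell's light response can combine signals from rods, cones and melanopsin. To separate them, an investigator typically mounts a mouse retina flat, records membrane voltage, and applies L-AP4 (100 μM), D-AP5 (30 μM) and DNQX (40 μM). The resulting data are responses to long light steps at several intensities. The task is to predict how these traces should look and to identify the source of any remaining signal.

Although DNQX antagonizes kainate receptors, this concentration can leave the OFF pathway partly active, probably through GluK1-containing receptors on OFF bipolar cells. Light then removes a residual excitation. In cells with OFF input, expect a small sustained hyperpolarization and possibly a burst at offset. Predict a nearly flat trace, apart from any melanopsin signal, only after adding the GluK1 antagonist ACET at 1 μM.

Record successively in control medium, L-AP4, all three drugs, and finally added ACET. Include apparent ON cells, since L-AP4 can unmask OFF input. At each stage, present 15-second steps spanning 11 to 13.5 log photons/cm²/s. Measure the lower voltage envelope over the closing five seconds against baseline, and examine offset separately.

Leakage changes little with intensity and largely yields to ACET. Melanopsin depolarization needs roughly 12 log photons/cm²/s, increases with brightness, rises and decays slowly, and resists ACET.

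The evidence covers few cells, laboratories disagree, and population spike recordings may show no leakage. Test your own preparation by recording voltage, with time-matched controls lacking ACET.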